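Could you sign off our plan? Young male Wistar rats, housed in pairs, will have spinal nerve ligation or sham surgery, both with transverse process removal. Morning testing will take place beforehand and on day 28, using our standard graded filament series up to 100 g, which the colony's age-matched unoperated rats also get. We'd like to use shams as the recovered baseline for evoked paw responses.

A baseline that has had surgery always makes me ask whether it is responding too, since that would conceal part of the treatment effect. In calcium imaging, buffer alone can excite sensitised neurons, so a cutoff based on it misses true drug responders.

For that to happen here, the surgical effect must last until testing. At two weeks it can: shams may withdraw at normal thresholds and bear weight evenly, yet react excessively to strong forces on the operated side.

You are testing at four weeks, when that excess is no longer expected to be detectable in young male Wistars. The evidence is limited and labs vary, but you can confirm it in your routine records, where sham and unoperated curve areas should change alike. You need no further groups or waiting. Go ahead with the day-28 shams as your baseline.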